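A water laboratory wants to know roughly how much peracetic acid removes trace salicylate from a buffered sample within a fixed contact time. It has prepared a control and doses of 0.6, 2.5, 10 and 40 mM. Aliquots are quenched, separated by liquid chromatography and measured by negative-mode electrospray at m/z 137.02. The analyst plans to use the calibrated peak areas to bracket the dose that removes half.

Keep the geometric series and plot the fraction remaining against log dose. Close spacing matters when peracetic acid is sprayed with norharmane, where signal peaks sharply near 5 mM as crystal quality changes. Electrospray involves no matrix crystals. Assuming excess oxidant at steady concentration C and a reaction first order in each reactant, salicylate follows dS/dt = −kCS, so S/S₀ = exp(−kCt). This declines smoothly, reaching half at C = ln(2)/(kt), with no peak to skip. Find the doses on either side of half, extending the series if necessary.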